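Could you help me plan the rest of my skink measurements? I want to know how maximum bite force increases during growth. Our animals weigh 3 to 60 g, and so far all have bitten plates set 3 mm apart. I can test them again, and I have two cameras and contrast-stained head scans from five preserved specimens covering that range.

The gape at which a jaw is strongest can itself change with body size. Your juveniles open wider, yet could be nearer their optimum than adults, so one correction curve might move the exponent in the wrong direction.

Build a class around each scan, aiming for eight or more skinks within about 25% of its mass. Vary spacing within classes and film from two views. Divide force by the cosine of its misalignment with the sensor, multiply by contact out-lever over tip out-lever, and correct any sensor leverage differences.

Rotate each scanned jaw to obtain fibre length L, pennation φ and in-lever Li, then model:

F(θ) = σ exp[−β(1 − L/Lopt)²] × (V/Lopt) × cos φ × Li/Lo.

Here V is muscle volume, Lo out-lever and Lopt optimal fibre length. Take stress σ and shape β from a close relative.

Most importantly, fit the angle where L equals Lopt separately by class, and regress it on mass. Divide forces by their size-specific fraction of peak, refit, and check that residuals no longer track angle.

The evidence comes from one ant species and assumes maximal effort, negligible passive force and constant muscle properties, so verify with direct gape sweeps in some small and large skinks.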